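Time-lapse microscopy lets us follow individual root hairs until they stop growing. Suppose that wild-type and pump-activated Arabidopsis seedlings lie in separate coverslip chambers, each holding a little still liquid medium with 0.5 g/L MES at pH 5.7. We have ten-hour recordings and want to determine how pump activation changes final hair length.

Length equals mean growth rate times duration. For small changes, the medium's pH drop is approximately the acid released divided by the product of volume and buffer capacity. Greater pumping therefore lowers pH further, which can end growth early enough to make faster hairs finish shorter.

Raising MES from about 2.5 to 10 mM quadruples its buffering. So record both genotypes at both concentrations, matching age and starting pH, and compare mutant minus wild-type length between them, replicating by chamber. A deficit that disappears or reverses at 10 mM implicates acidified medium.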